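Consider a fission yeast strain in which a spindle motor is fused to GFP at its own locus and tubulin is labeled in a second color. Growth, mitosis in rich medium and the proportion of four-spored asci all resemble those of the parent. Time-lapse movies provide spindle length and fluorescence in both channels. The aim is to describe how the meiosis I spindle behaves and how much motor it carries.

None of the controls involves watching a meiosis I spindle. To see why that matters, suppose the fusion retains a fraction f of native activity, and a given phase needs a fraction t. That phase looks normal whenever f exceeds t. Healthy mitosis shows only that f clears the mitotic threshold in that medium. Spore counts add little, since abnormal spindles often complete division.

Meiosis I may set a higher threshold, although the reason is unproven. Expect a partial version of the motor's mutant phenotype there. Pkl1-3×GFP, for instance, leaves rich-medium mitosis free of protrusions but produces them in practically every meiosis I anaphase, after an extended metaphase with a shortened spindle. Few constructs have been characterized, so each needs testing as follows.

1. Lost activity should resemble mutation, so list the mutant's defects, such as protrusions for Pkl1 or monopolar spindles for Cut7. Score them directly, as length alone misses protrusions.
2. The threshold can depend on medium and division, so film tagged and untagged strains in rich-medium mitosis, mitosis on the mating pad and meiosis I.
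3. Defects can appear late, so acquire stacks each minute for three to four hours, through spindle breakdown.
4. The threshold can also depend on phase, so split traces into assembly, metaphase plateau and anaphase elongation. Within each, compare duration, length, velocity and defect frequency with the matching untagged group.
5. A defect of frequency p escapes n cells with probability (1 − p)ⁿ. Setting this to 0.05 gives p ≈ 3/n, so about 20 cells reveal only large effects.
6. A disturbed spindle can bias intensity, so measure only in an unaffected phase. For Pkl1, use one minute before the plateau.
7. Meiotic spindles contain more tubulin, so use integrated line scans from sum projections to calculate (GFP − background)/(tubulin − background).

Finally, confirm claims about affected phases with untagged cells or another tag, and state that a partly functional fusion may not report native abundance.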